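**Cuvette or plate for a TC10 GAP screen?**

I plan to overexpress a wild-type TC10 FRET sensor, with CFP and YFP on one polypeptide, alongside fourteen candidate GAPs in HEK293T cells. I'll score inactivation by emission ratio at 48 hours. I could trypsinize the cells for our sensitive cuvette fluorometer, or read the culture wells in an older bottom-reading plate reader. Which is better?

**Best answer**

Most people would worry about unequal donor and acceptor expression, but your single-chain sensor fixes their proportions.

I'd look instead at what the cells go through, since one route dissociates them minutes before measurement. Cells react to such treatment, and the reaction is easily taken for their ordinary condition. Immunologists report that digesting the brain's outer membrane before stimulating its T cells leaves fewer alive, possibly because digestion stresses them.

In your system, the known casualty is the signal. This sensor reads nearly fully active in attached HEK293T cells, and trypsinization alone sends it to baseline. A GAP would have nothing left to lower, so you could collect fourteen negatives however sensitive the fluorometer.

Use the plate reader and keep the cells attached to coated wells. Rinse gently, fix in 1% formaldehyde for 15 minutes, wash and read under PBS, checking against live monolayers that fixation preserves the range. Trust negatives only if sensor alone sits near an active mutant sensor and p50RhoGAP pulls it down. The cuvette will suit a later GEF screen, where a low baseline helps reveal activation.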